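When a result needs only part of the available activity, large losses can go unseen.

Honeybees trained on a scent mixture may extend their proboscis equally to every ingredient despite learning them unequally. Strong test odours probably trigger even weak memories, since diluting the odours brings out the differences.

Platelets with mildly inhibited myosin, their motor protein, pull much less forcefully but spread into normal shapes. Probably little myosin activity is needed to look normal, so shape understates the damage.

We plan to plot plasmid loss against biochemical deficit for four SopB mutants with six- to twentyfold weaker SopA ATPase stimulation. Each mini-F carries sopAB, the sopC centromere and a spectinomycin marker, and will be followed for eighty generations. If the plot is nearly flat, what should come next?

A flat plot could mean another undemanding test, leading us to dismiss an activity that matters.

- **Underlying quantity:** memory, force, ATPase stimulation.
- **Visible result:** extension, shape, retention.
- **Concealing condition:** strong odour, scoring shape alone, genes beside their centromere.

The match stops short of mechanism, which is unresolved for mini-F. Don't imitate odour dilution by cutting expression, which can shrink mutant effects. A constitutive promoter also changes little.

Instead, express each operon from a low-copy pSC101 vector, and follow a sopC plasmid without partition or killing genes. Adjust expression until wild type is fully stable, and select only for pSC101. Expect mutant loss hundreds to a thousand times that of wild type, and plot both layouts.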